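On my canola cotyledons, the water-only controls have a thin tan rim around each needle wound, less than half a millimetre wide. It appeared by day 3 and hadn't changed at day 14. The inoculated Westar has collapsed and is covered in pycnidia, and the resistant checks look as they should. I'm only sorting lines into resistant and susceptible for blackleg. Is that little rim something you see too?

Yes, that rim is a normal wound response. The needle kills a few cells, and the edge dries and browns as it seals. A rim that appears early and stays that narrow through day 14 is what a healthy water control looks like.

With Westar collapsed and sporulating and the resistant checks behaving, your test has worked, so go ahead and score. Treat the rim as your zero, and sort lines by whether lesions stay small and contained, often with a dark margin, or spread into grey-green collapse, usually with pycnidia. If an inoculated wound looks just like the water control in an otherwise susceptible line, the droplet probably rolled off, so count it as an escape.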